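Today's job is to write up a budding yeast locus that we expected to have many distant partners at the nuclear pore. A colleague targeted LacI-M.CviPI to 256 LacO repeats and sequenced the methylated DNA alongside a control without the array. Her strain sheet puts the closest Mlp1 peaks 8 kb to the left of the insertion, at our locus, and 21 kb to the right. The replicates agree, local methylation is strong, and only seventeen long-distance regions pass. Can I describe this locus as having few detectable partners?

A short list would be suspect if the array lay within about 3 kb of a pore attachment site. Such arrays miss most distant contacts, probably because the anchor limits their movement, and they still methylate their surroundings well. The strong local signal therefore cannot settle my question.

The strain sheet does deal with that worry. The nearest anchor in either direction is 8 kb away, which is already the spacing I would choose for a broad search. I have no reason to rebuild the strain, and I will take the count as it stands.

I will confirm that the calls followed our usual rules: reads counted per nucleosome-depleted region, log2 fold change above 0.7 over the control, adjusted P below 0.05, and a position beyond 30 kb or on another chromosome. Then I will compare the Mlp1-bound fraction of the partners with that of all nucleosome-depleted regions and pick a few pairs for targeted 3C.

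My report will say that this locus has few detectable partners under these conditions, with seventeen found from a viewpoint 8 kb from its anchor.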